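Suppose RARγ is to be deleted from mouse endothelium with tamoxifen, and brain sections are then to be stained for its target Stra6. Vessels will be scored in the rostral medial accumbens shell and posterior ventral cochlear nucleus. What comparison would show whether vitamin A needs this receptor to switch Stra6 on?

Write final signal = starting signal + net change. On chow, the starting signal is high, and deletion lowers staining only moderately, even weeks later. That endpoint cannot isolate induction.

To shrink the first term, withhold vitamin A from embryonic day 14. Delete at four weeks, then refeed from five to six weeks, leaving some mice depleted. For each genotype:

Induction = refed signal − depleted signal.

Measured this way, induction almost vanishes in knockouts. The difference describes one week's response rather than maintenance, so compare it between knockouts and Cre-negative littermates.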